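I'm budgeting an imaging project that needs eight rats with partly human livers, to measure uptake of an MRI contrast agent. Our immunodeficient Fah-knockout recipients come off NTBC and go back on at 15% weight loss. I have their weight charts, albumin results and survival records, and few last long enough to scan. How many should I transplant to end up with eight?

Records like yours arise when liver damage outruns weight loss, as it often does in rats. Fix the rescue timing before buying more animals. From the week before transplantation onward, alternate seven days of 0.2 mg/L NTBC with four of 5 mg/L, by the calendar. Intervene sooner for illness or lost weight, but never later, since nine-day phases risk half the group. This regimen has limited support, so pilot it without transplants, checking survival, enzymes and fibrosis. Then divide eight by the fraction of an initial transplanted batch that survives well engrafted.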